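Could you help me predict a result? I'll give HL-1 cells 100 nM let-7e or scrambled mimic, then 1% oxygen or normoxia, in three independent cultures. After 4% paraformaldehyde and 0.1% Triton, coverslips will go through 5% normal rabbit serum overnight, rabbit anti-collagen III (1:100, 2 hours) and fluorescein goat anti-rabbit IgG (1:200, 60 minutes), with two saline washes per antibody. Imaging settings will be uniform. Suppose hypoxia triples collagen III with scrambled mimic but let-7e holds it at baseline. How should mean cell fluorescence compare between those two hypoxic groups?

I'd expect both groups to look bright, with let-7e lower by much less than threefold, and possibly indistinguishable from scrambled.

Could the secondary be sticking where there's no collagen? Ordinary stickiness would usually be modest, but here your block is rabbit serum and your secondary recognises rabbit IgG. Five percent serum contains roughly 0.5 mg/mL IgG, far more than your diluted primary. Overnight it will coat the cells and coverslip, and saline washes won't remove it all. The secondary will then label it in both groups, adding a large background that compresses the real difference despite uniform imaging.

Block with normal goat serum instead, and include a no-primary coverslip.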